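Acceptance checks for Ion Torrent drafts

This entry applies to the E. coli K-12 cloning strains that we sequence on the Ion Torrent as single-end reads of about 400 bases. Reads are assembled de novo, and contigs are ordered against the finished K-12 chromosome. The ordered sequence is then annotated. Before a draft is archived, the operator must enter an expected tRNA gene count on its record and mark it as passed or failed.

The usual target is the reference's 86 genes, perhaps minus duplicates, but that fails good drafts. Repeats longer than a read break contigs, and whole loci drop out.

1. Subtract every tRNA in long repetitive tandem arrays and rRNA operons, keeping no copies. Such arrays tend to vanish whole, and most operon tRNAs disappear too.
2. Expect about half to remain, provisionally 46. Confirm this on trusted drafts, because pipelines differ.
3. Do not order more coverage to raise the count, because additional reads of this length still cannot span the repeats.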